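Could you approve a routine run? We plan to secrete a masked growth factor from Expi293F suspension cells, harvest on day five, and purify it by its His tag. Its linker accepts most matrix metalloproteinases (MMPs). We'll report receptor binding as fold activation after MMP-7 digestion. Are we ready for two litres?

Run a small pilot first. Your product spends days in a culture that might contain its trigger, and any such exposure makes untreated samples partly treated. Platelet lysate in medium, for example, can turn on interferon signalling before any compound is added.

Your cells could cut the linker, inflating the baseline and understating activation. The related HEK-293T line expresses MMP-2, -11, -15, -16 and -17 and can almost fully activate such constructs. Results vary among labs, and for your line it's only a suspicion.

Tag the mask and blot undigested pilot material, looking for tag loss and a smaller product. If cutting is substantial, profile the MMP family by RT-qPCR to choose knockouts. In HEK-293T, deleting all five can remove the background, whereas the inhibitor marimastat leaves some.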